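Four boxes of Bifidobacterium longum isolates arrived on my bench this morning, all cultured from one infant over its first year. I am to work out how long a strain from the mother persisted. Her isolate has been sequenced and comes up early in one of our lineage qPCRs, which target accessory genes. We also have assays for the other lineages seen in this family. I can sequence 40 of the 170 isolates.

If the maternal clone lost its marker in the infant, following positives alone would make it seem to disappear. Her isolate's good signal does not rule that out.

So an isolate comes off my list only with a clear call for another lineage. I'll run typed positive and negative controls at matched DNA input, draw each Ct limit just past the early true positives, and work through the negatives with the commonest alternative first. Weak signals assign nothing. After checking species, I'll sequence the unclaimed isolates plus positives spanning the year, and compare whole genomes with hers.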